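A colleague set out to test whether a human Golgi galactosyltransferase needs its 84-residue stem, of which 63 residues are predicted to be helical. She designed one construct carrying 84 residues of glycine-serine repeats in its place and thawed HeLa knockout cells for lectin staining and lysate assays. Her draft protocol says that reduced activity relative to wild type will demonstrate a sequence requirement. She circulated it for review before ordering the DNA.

This construct would be informative if it rescued, but its failure would not support the proposed conclusion. Keeping 84 residues does not keep the geometry, because each covers about 1.5 Å in a helix and up to about 3.5 Å in a flexible chain. Overlong linkers can impair an enzyme, as can very short ones, and one of roughly half the count may work where hers does not. The protocol should change as follows.

1. Use the structure prediction to size an intermediate. Taking 50–60% of the native count gives 42–50 residues. Alternatively, (1.5 × 63 helical residues ÷ 3.5) + 21 nonhelical residues gives 48. This calculation has not been validated and matches only the fully stretched reach.

2. Order linkers of about 4, 48 and 84 residues at once, with 48 as the lead. This is the most important change. Too little evidence exists to trust any single length.

3. Transfect the set and wild type into the knockout line. Record lectin staining and lysate activity divided by enzyme abundance. Include cleavage products that probably retain the complete catalytic domain, since leaving them out can overstate specific activity.

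4. Costain for the Golgi and endoplasmic reticulum. Poor activity with retention in the reticulum points toward faulty folding or trafficking, which a different length might correct.

5. Base the conclusion on the most successful linker. Full rescue by just one establishes that activity does not require the native sequence under the conditions tested. Should all fall short, bracket the best with further lengths. Check the interpretation against single-helix deletions and a soluble stemless enzyme, which may be active although the anchored version is not.

6. Examine other stem functions separately. Run a cycloheximide chase for stability, and co-immunoprecipitate differently tagged copies for assembly. Even a fully active replacement can be short-lived or associate poorly.

Her report should also note that rescue during transient overexpression may exceed rescue at endogenous levels.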